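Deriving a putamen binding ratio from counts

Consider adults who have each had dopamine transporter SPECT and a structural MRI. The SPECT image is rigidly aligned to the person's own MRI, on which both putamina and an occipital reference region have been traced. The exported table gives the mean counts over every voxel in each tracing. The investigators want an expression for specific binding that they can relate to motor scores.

The usual approach divides putamen uptake by reference uptake and subtracts one. It has a flaw when uptake means a fixed number of hottest voxels after affine normalization. With intracranial volume V, striatal volume goes as V^0.4 and the affine determinant DET as 1/V. Registered striatal volume thus goes as DET × DET^(−0.4) = DET^0.6. Unless the count grows by that factor, small heads contribute only their hottest core and read high.

In these data, alignment is rigid, so DET = 1. Each mean also covers the person's entire putamen, so the sampled fraction is always one. There is no count to rescale, and the ordinary derivation holds.

Let F be the nondisplaceable tracer concentration, S the specifically bound concentration and k the camera's response. Ideally, the putamen mean is P = k(S + F), and the occipital mean is R = kF. Subtracting gives P − R = kS, and dividing by R gives:

**SBR = S/F = P/R − 1.**

Compute this for each side and relate it to the motor scores, bearing in mind SPECT's ordinary partial-volume losses.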